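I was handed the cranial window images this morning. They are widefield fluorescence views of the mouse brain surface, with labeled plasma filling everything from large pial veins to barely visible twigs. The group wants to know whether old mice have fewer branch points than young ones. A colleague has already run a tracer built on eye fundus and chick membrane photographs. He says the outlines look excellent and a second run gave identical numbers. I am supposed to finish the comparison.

The rerun only tells me that the program is deterministic. My first concern is those large veins. A tracer facing unfamiliar widths and textures can fill one broad vessel with a web of little ones and count the same fork several times. Tiny links barely affect length, so neither matching lengths nor attractive outlines would reassure me. If vein width differs with age, I could report a branching difference that does not exist.

In skinfold fluorescence, the count can run to around ten times a person's. The evidence is narrow, and some of that gap may reflect whether capillaries are counted. I need my own check for cranial windows, and I cannot just divide by ten.

I'll write down which vessels qualify, then pick images covering both ages and the range of widths. From each I'll take the regions with the biggest veins and one patch of fine vessels. I'll do all the marking and length tracing myself, before opening the overlays, to keep one inclusion threshold.

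Most of my attention then goes to following each big vein at high magnification. I want a single line down the middle, branching only where a real vessel joins. Loops, side-by-side tracks and bridges within the vein are false. After that I'll confirm one marker per fork, look for traced artifacts, and finally look for omissions. Each of those four errors gets its own column.

Using exactly the same regions, I'll work out automated/manual and plot manual minus automated against the mean of the two, once for branches and once for length. If the branch plot slopes down, the surplus grows with the count and no constant offset will remove it.

A steady ratio across ages might allow a relative comparison. If false junctions are plentiful or depend on age, I'll trace by hand at perhaps twelve minutes an image, retrain, or validate length and report that. Filtering out junctions inside veins is tempting but unproven, so I'd have to test it on fresh images.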